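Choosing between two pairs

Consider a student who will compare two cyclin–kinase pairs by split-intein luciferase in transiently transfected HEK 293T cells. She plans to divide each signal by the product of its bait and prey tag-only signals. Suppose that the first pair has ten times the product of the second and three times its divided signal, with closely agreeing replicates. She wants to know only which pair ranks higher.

A bias threatens a comparison when removing it could change the answer. In this assay, background increases roughly fivefold for each tenfold increase in the tag-only product. Division thus handicaps whichever pair has the larger product. Across a large screen, or when such a pair narrowly loses, that handicap matters, and pairs should be judged by their height above a log-log line fitted to non-interacting combinations.

In the student's case, the handicapped pair is already ahead. Its product is ten times larger and its ratio three times larger, so its raw signal is thirty times that of its rival. Division allows for ten times as much background and leaves a threefold lead. Allowing for the more realistic five times would leave a lead of about sixfold. A fitted correction would enlarge the margin and preserve the order.

Because she is asking only about that order, dozens of calibration pairs would add nothing to her answer. She should divide as planned and rank the first pair higher.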